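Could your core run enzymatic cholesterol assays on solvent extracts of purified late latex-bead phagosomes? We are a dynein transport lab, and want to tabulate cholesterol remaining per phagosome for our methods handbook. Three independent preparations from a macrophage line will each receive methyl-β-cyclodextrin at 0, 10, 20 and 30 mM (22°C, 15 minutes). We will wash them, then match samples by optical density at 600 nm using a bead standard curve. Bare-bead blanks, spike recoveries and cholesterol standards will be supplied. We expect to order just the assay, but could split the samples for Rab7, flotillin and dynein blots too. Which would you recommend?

The handbook entry will be cholesterol remaining per phagosome at each cyclodextrin concentration, so it depends on a sound cholesterol measurement and a sound particle count.

Suppose the values fall steadily with dose. Could that simply reflect losing phagosomes during washing? Matching after the washes corrects for that, and because latex dominates the scattering at 600 nm, removing lipid should barely alter the count. Could polystyrene leached by the solvent disturb the enzymes or the readout? Bare-bead blanks would expose background, spike recoveries would expose suppression, and bead input is equal across doses.

Might the higher doses strip proteins or damage the membrane as well? They might, and that would matter if you were attributing a change in dynein transport specifically to cholesterol. Your table makes no such claim. Cholesterol that leaves by either route has still left, so the amount remaining is still the right number for that treatment.

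Suppose instead the values barely move. Cyclodextrin carrying extracted cholesterol into the assay could do that, but the washes remove this soluble complex. A signal stuck at the detection floor would be apparent from the standards and blanks. Contaminating membranes could contribute cholesterol, although latex-bead phagosomes purify unusually cleanly, and each preparation supplies its own untreated reference. Three independent preparations will show how reproducible the values are.

Would any blot result change an entry? Rab7 would speak to maturation, but all four doses start from the same material. Flotillin and dynein could themselves be released when cholesterol is extracted, so neither would be a better denominator than beads. If they fell, you would report the same cholesterol figures, and if they held steady, you would do likewise. Splitting the samples would meanwhile take material from the high-dose extracts, where signal is likely to be weakest.

I recommend ordering just the cholesterol assay, on the twelve samples with the controls you have listed.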